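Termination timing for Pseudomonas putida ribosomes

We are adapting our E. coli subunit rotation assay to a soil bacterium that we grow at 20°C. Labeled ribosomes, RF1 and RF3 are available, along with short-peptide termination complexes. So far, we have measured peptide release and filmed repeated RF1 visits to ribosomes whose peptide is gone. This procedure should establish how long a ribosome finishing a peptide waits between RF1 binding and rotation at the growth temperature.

Measure that interval directly. In E. coli, first termination includes an apparent activation step that rebinding skips and RF3 cannot hasten. It lasts up to about 30 s at 20°C, so adding release and rebinding times can fall tenfold short. Its cause is unknown, and its presence in P. putida needs testing.

1. Begin with intact peptidyl-tRNA complexes, because only their first termination can reveal the delay.
2. Verify the chamber temperature, since E. coli activation accelerates nearly fortyfold between 20°C and 30°C.
3. Acquire six-minute movies at 10 frames per second, with dyes surviving about 300 s. A dye lifetime equal to the mean wait halves the apparent mean.
4. Withhold recycling factor and separate first visits from later ones, so that each ribosome supplies its own control.
5. Raise RF3 from zero to saturation. A persistent gap between first and later waits, beyond the peptide release time, indicates an additional step.
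6. Check for surface artifacts in solution, using excess complexes and saturating RF3. Active RF1 divided by the initial release rate should approximate the first-visit plateau.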